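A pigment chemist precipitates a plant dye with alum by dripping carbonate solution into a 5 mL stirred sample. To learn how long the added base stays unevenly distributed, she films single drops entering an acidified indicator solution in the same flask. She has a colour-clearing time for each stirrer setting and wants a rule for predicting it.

Each time reflects entry followed by circulation. Equating mgh with mv²/2 gives an entry speed v = √(2gh), about 0.8 m/s for a height h of 3 cm. Faster entry plausibly buries the drop, which helps only if circulation can then distribute it. Time therefore depends jointly on height and rpm, and rpm alone cannot predict it.

Such a fall can shorten mixing roughly five- to eightfold, versus three- to fivefold from doubled stirring. Since the mechanism is unproven, measure three heights crossed with three speeds, at least four times each, and compare against scatter.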